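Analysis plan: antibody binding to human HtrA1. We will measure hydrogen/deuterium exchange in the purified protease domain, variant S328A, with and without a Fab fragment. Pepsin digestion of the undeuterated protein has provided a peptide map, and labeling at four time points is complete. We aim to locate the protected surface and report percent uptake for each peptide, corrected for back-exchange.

We will prepare one standard fully deuterated control. An active protease can cut itself during this preparation, even in strong denaturant, and would require tubes with and without an active-site inhibitor. S328A removes the catalytic serine, so that precaution does not apply.

The protein will spend three hours at 25 °C in 6 M deuterated guanidine with reductant, at the deuterium fraction used for labeling, before normal quenching and digestion. Percent uptake will be 100 × (m − m0)/(mFD − m0), using the labeled (m), undeuterated (m0) and control (mFD) centroid masses.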